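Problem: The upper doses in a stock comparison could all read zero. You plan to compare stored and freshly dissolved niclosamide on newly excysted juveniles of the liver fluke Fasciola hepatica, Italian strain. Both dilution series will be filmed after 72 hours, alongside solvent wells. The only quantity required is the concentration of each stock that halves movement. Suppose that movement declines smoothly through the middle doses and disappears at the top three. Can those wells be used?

Most people would keep the zero readings and fit an ordinary dose-response curve, and that is correct here.

Motionless wells become misleading when they are converted into deaths. In cultured, newly excysted juveniles of this strain, niclosamide stops all movement while most still stain as alive after three days. A claim of killing therefore needs a viability stain with solvent and killed controls. Your comparison, however, asks only how much of each stock halves movement. A still fluke contributes zero movement whether it is alive or dead, so the films measure exactly what you need.

1. Calculate a movement score for each well, using the same recording length and analysis settings throughout. Allow for the number of flukes in each well so that the scores are comparable.
2. Express each score as a percentage of the mean solvent score from the same plate. Motility inhibition is 100 minus this percentage.
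3. Keep the wells with no movement. They represent complete inhibition and define the plateau of the curve.
4. Plot inhibition against the logarithm of concentration, and fit a sigmoidal curve for each stock. The smooth decline through the middle doses supplies the information needed to locate the midpoint.
5. Read off the concentration giving 50% inhibition, called the motility IC50, and calculate its confidence interval from your replicates.
6. Divide the IC50 of the stored stock by that of the fresh stock. A ratio above one by more than the experimental uncertainty indicates that the stored solution is less potent against movement.

Label the graph "motility inhibition at 72 hours" and give both IC50 values with their ratio. No staining is needed for this result. Use all the doses, and keep or replace the stored stock according to your usual potency tolerance.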